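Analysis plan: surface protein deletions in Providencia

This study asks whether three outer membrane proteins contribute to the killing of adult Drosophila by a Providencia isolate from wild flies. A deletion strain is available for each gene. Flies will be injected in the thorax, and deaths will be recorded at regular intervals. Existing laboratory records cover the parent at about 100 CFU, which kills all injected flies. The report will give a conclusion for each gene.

The natural first choice would be to compare all strains at the established 100 CFU. We will not rely on that comparison, because a fully lethal inoculum can let a mildly impaired strain kill just as the parent does. Reproducible overlap would not resolve this, and neither would a large defect in one of the other mutants.

**Dose selection.** The parent will be titrated downward in approximately threefold steps until survivors appear. The lower test dose will be one giving about 90–95% mortality, and the upper will be threefold greater. Provisional values are 10 and 30 CFU. These have limited support and will be replaced by the values found for this isolate.

**Inoculum variation.** Delivered counts will be treated as Poisson with mean m, giving a coefficient of variation of 1/√m and an uninfected fraction of exp(−m). We accept the 32% variation at 10 CFU, where under 0.01% of flies escape infection. If titration leads to about 3 CFU, survival will not be read as host resistance, since 5% would receive no cells.

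**Data collection.** Each experiment will include over 50 flies per strain and dose, observed for about four days to capture delayed deaths. All inocula will be plated, and runs with mismatched doses will be redone because underdosing can imitate attenuation. Experiments will be repeated with independent cultures.

**Testing.** Each mutant will be compared with the concurrent parent by log-rank test, separately by dose. Time to death and final survival will both be reported.

**Conclusions.** Attenuation at both doses will be taken to suggest a larger contribution, and attenuation at the lower dose alone a smaller one. Complementation will be attempted in either case. No gene will be described as dispensable on the basis of fully lethal doses, and no conclusion will be extended to oral infection.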